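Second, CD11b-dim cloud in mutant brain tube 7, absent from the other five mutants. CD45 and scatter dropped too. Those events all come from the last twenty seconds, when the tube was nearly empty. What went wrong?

The tube almost certainly began running dry and drew in air. That disturbs the stream and lowers scatter and fluorescence together, so the cloud is very unlikely to be a real population.

- Plot CD11b and scatter against time, and cut just before the signal starts to drop. Keep the earlier events if they're stable, and apply the same rule to every tube.
- Recalculate any absolute counts using cells and beads from that same window, since the recorded volume may be wrong.
- Check the start of the next tube for lingering bubbles, and prime the instrument if the signal is still unsteady.

Next time, add a little more buffer and set a stopping volume or time that leaves about 50 microliters behind.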